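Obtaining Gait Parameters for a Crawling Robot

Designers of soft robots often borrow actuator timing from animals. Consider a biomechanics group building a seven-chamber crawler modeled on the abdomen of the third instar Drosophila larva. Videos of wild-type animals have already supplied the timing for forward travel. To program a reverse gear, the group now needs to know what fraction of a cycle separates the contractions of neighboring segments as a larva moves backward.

Most people would first leave the camera running and wait for reversals. However, larvae spend less than 1% of their time backing up, usually for just a wave or two, and prodding has only a momentary effect.

The remedy is continuous constriction of the thorax. Separate one filament from multistrand dental floss, knot it around the thorax firmly enough to indent but not cut, and let the animal wear it throughout recording. It will then reverse in runs of roughly three to ten waves. Success rates are not established, so try several larvae first.

Film the ventral surface and measure the spacing of the denticle bands during straight runs of at least three waves. Compute each abdominal segment's multitaper coherence with A7 at A7's dominant frequency. Where coherence is significant, plot unwrapped phase in degrees against segment number. The slope's magnitude divided by 360 is the required fraction, normally near one tenth.

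This phasing resembles the isolated nervous system's own pattern, making it a reasonable template. Do not copy thoracic motion from tied animals or assume that their speed is natural.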